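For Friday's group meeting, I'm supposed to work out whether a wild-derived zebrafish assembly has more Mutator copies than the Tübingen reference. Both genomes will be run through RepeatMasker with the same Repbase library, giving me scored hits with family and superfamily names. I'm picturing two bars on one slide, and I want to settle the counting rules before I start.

The usual route would be to filter on "Mutator", drop weak hits, merge fragments and count. Its flaw is that every surviving hit still takes its name from the library. The zebrafish entries billed as autonomous Mutators neither match nor align with Mutator transposases, probably because they were misidentified, though extreme decay is possible. Both bars could show thousands of copies without a confirmed Mutator among them.

So I'll start with the consensuses. I'll search their six-frame translations against trusted Mutator, hAT, P and other transposases, with the candidates excluded from that set. Known intact and decayed Mutators, also excluded, will be my controls. If I can't recover those, I can't call a label wrong for failing.

A best match to Mutator's catalytic DDE domain earns a place in the bars, as does a clear link through shared termini to a validated family. Clear matches to another superfamily get renamed. All other hits go beside the chart as unconfirmed. If no family survives, I'll replace the bars with "none confirmed in either assembly".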